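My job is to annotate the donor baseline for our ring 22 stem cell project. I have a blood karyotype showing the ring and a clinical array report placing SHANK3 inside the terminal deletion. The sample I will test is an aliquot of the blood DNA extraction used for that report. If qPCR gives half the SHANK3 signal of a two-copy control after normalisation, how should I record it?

Most people would look up the donor's breakpoints and call this one copy, and here that is right. I would hesitate over DNA from iPSCs, where dosage along a ring chromosome can shift even while most metaphases keep the ring. Those cells would need an array from the harvest being studied.

My aliquot, though, is the same blood DNA that the report describes. No reprogramming or culture separates the two measurements, and the qPCR agrees with the map. I will record one copy of SHANK3 and keep the reported breakpoints.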